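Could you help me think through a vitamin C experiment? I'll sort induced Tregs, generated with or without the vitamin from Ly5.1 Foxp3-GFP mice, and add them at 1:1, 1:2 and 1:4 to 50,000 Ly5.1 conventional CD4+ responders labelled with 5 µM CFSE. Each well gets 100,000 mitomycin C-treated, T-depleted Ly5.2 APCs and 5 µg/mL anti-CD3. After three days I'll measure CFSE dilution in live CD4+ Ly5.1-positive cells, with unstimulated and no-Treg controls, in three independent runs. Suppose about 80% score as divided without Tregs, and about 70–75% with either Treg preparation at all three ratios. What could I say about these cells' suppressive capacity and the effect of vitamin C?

I would first ask which cells fall in your gate. Tregs and responders are both CD4+ and Ly5.1+, so it excludes only the APCs. GFP is read in the CFSE channel and is much dimmer than undiluted CFSE, so the Tregs will score as divided responders.

There are enough of them to matter. At plating, they make up 50%, 33% and 20% of the gate. If those proportions roughly held, a reading of 72% would correspond to true responder values of about 44%, 58% and 65%, against 80% without Tregs. Your flat result could therefore conceal dose-dependent suppression, and Treg expansion would hide even more. The error need not cancel between preparations, because vitamin C may alter Treg survival, expansion and GFP retention. Neither of your controls contains Tregs, so neither reveals it.

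Repeat with Ly5.2 responders labelled with CellTrace Violet, exclude Ly5.1+ cells, and include Treg-plus-APC wells to check the gate. From the present numbers, you could conclude neither that the Tregs suppress poorly nor that vitamin C makes no difference.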